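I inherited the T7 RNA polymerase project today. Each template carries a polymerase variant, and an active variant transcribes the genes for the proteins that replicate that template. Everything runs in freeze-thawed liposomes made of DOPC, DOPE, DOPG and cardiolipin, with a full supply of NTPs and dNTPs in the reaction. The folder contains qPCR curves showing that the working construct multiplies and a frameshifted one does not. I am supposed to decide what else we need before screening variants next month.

My first question is whether the benefit of a good gene stays in its own liposome. It may not when replication depends on a nucleotide made by the encoded enzyme, since charge is no guarantee against leaking to the neighbors. For that kind of job I would begin with 30 mol% cholesterol and combine separately loaded active and inactive liposomes to look for cross-feeding.

Here, though, nobody is short of nucleotides. The chain from gene to replication runs through an RNA polymerase, long transcripts and more proteins, all too large to cross an intact bilayer. I see no reason to reformulate, so the existing lipids stay.

That leaves the ordinary mock selection. I will blend the working and frameshifted DNA equally, load it sparsely, and digest whatever remains outside with DNase. Construct-specific qPCR will give me A = E^(Ct_start − Ct_end), with E being the per-cycle amplification factor. The working construct's A divided by the frameshift's A is my enrichment. If that disappoints, I will suspect shared compartments and use less DNA. Otherwise I can schedule the rounds, expecting each to multiply the ratio by about that factor.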